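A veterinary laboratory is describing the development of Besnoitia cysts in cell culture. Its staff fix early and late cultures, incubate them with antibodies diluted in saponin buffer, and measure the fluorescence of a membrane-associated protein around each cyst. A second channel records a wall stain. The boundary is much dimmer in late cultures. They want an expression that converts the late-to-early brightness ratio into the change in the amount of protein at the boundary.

Limit detergent on one coverslip per age to a 10-minute pulse of 0.01% saponin, and perform all later steps without it. The reason follows from how the signal forms.

A molecule is detected only if it survives processing and the antibody reaches it. Background-subtracted brightness is therefore approximately

S = k × P × R × A,

where k is the detection constant, P the original amount, R the fraction retained, and A the fraction accessible. With fixed imaging settings,

S_late/S_early = (P_late/P_early) × (R_late/R_early) × (A_late/A_early).

Identical processing cancels only k. If maturation increases detergent sensitivity, R falls and imitates protein departure, as can happen with Toxoplasma GRA5.

The pulse aims to keep R near one, but may lower A enough to hide young walls. Each age thus also needs coverslips stained in continuous 0.01% saponin and in 0.2% Triton X-100, with cysts selected independently of wall staining.

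Within one age, P cancels between treatments. Since extra detergent should improve access, S_continuous/S_pulse well below one suggests extraction and undermines the original conversion.

These conditions are borrowed from Toxoplasma, so check them on the earliest and latest Besnoitia cultures first.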